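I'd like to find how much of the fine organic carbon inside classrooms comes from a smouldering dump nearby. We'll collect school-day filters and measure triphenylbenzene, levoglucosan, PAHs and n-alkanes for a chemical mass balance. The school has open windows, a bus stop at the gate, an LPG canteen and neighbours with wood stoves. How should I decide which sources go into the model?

Be careful, because that list declares every other contribution to be nil, and the fit takes your word for it. If such a premise is wrong, the discrepancy ends up in whatever you are estimating. Some methods for estimating dengue prevalence assume that blood counts in cases and non-cases look the same at every hospital. They can read high, probably because they turn other differences between hospitals into extra disease.

You may be inclined to skip the canteen, whose flames give little carbon and no unique marker. Its PAHs would still reach your filters, and I suspect the dump would be blamed for them, along with all the carbon that dump smoke carries per unit of PAH.

In outdoor air, triphenylbenzene fails to anchor garbage burning in this kind of fit. Limited data suggest that leaving out gas worth 1–2% of organic carbon can add 30–70% to garbage and reduce the unexplained carbon, with nearly identical diagnostics. Indoors that needs checking. Include LPG from the start, with natural gas as a surrogate if necessary. For each small source, calculate its share of every fitted marker: its marker-to-carbon ratio times its carbon, divided by the measured marker. Then rerun without LPG, and report how far the dump's share moves.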